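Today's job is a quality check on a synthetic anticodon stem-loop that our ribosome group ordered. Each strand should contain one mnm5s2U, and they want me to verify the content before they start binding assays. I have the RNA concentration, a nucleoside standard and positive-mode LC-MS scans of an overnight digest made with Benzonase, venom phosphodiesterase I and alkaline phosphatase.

Most people would calibrate m/z 304.096 and divide by the amount of RNA. That could fail a good batch, because this digest can release some mnm5s2U as an unidentified product 154 Da heavier, even when little dinucleotide survives. I will search the whole run at 458.1 ±0.2, plus 610.121 for the dinucleotide, and verify hits by isotopes, base fragments and an enzyme blank. Evidence on the product's abundance is thin, so I cannot assume a correction. If these forms are substantial and uncalibrated, my figure is only a minimum content.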